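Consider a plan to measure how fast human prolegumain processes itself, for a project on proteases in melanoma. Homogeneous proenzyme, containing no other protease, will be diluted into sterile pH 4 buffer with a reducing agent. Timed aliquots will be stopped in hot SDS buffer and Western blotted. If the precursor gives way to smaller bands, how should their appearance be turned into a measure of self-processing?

Legumain is the only protease in this reaction, and that fixes the meaning of the bands. In general, a fragment can arise from the protein's own activity, from other enzymes before sampling, or from other enzymes during extraction. The observed amount is the sum of those contributions, less any further degradation.

In cell lysates the last two sources cannot be assumed absent. The calpain-3 variant hMp84, for example, gives similar fragments in melanoma cells even when inactive, which is why such experiments need an active-site mutant.

Here both terms are zero, since there are no other enzymes and nothing is extracted. Each precursor molecule that is processed has therefore been cut by legumain.

Let P(t) be the background-subtracted precursor signal at time t, measured from equal aliquots in the blot's linear range. The fraction remaining is P(t)/P(0), so the fraction processed is 1 − P(t)/P(0). Plot this against time, read off when it reaches 0.5, and report that as the self-processing half-time at the chosen pH, temperature and proenzyme concentration.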